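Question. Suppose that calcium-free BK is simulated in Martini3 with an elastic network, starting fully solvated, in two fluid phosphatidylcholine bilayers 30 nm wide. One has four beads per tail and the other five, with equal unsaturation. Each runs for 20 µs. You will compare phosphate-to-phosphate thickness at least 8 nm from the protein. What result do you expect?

Model answer. Equilibration is no concern, because fluid bilayers settle their thickness in far less than 20 µs.

A protein tied to its initial shape may miss a state that it would otherwise adopt. This pore usually dewets in atomistic simulations but can stay wet in Martini3, possibly because of the network. That can reduce lipid entry and produce a difference between membranes that a dry pore lacks.

To mislead us, however, it must affect the quantity measured. Thickness so far from the channel is set by lipid packing, and a few molecules entering the pore cannot change which bilayer is thicker. The pore may well stay wet, but the runs can proceed as planned. Expect the longer tails to give the thicker bilayer.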